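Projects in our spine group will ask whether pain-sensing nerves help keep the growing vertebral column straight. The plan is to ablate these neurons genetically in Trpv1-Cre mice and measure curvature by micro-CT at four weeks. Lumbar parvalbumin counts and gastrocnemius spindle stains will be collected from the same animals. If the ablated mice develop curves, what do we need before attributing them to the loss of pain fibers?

That attribution requires knowing which other neurons were removed. Trpv1-Cre also recombines in a subset of mouse proprioceptors, which in the first postnatal week selectively supply back muscles and contact the median motor column. Whether their ablation alters posture is unsettled, but it is a competing explanation for a curved spine.

1. Cross the driver to Ai14 and collect tissue at four weeks. The map must describe animals of the age you scan.

2. Stain thoracic and lumbar ganglia for parvalbumin and count reporter-positive cells. Back-type proprioceptors predominate at T6-T9 but form only about a tenth of the L3-L4 population, so lumbar totals cannot establish their survival.

3. Stain the cord for VGLUT1 and ChAT, and score labeled boutons on median and lateral column neurons separately. These afferents give the limb-supplying lateral column little or no input, so sampling it alone would miss them.

4. If proprioceptors are labeled, begin by comparing sensory endings in erector spinae between ablated mice and littermates. Match the vertebral level and score blind. This examines a muscle that the cells actually serve.

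5. In the same animals, compare VGLUT1 boutons per median column neuron and T6-T9 parvalbumin counts. Read these together with the endings, because the sensitivity of the counts is unproven and a thoracic total could look normal despite a loss.

6. Retain the gastrocnemius and lumbar measurements. They remain the right evidence for statements about limb proprioceptors.

7. Match the conclusion to the anatomy. If the trunk measures agree with littermates, report that no proprioceptor loss was detected at those sites, and state any lineage labeling. If endings or boutons are depleted, attribute the curvature to ablation of the Trpv1 lineage, and require a more selective manipulation before assigning it to pain fibers.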